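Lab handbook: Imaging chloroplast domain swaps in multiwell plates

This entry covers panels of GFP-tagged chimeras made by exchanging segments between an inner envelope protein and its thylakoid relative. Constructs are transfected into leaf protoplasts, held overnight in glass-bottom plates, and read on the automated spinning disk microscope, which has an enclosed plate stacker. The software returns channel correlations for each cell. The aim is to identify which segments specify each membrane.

1. Raise donors on a reversed 12-hour light, 12-hour dark schedule, because incubation during their day yields healthier cells.
2. Prepare duplicate plates in W5. Co-transfect an inner envelope marker to distinguish envelope from stroma, and include stromal marker wells to reveal nonspecific overlap.
3. **Hold one plate under growth lights and one dark, both at 22 °C for 12 hours.** An unlit stacker allows import but can stall thylakoid delivery, making functional chimeras appear defective.
4. Correlate GFP with chlorophyll and the envelope marker in about 16 cells per construct and condition, since cells vary. Chlorophyll values near zero suggest stroma, and around 0.7 suggest thylakoids.
5. Score the dark plate only for envelope retention versus stromal release, since the next step may be blocked.
6. Score thylakoid delivery from the lit plate, provided the stromal marker stays distinct. A segment that directs release may still be insufficient for delivery.
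7. Include both parent proteins, because light dependence is documented for just one thylakoid protein and its truncations. Confirm insertion biochemically.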